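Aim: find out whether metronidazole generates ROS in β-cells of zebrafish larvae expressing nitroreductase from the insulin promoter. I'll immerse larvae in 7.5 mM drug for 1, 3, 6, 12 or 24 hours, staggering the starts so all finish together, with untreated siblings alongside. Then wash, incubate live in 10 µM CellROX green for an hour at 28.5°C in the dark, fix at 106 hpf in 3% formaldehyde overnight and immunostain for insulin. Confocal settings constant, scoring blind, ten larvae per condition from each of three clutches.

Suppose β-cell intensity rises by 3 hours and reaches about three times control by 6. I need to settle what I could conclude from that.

Let's imagine the threefold rise turns out to be misleading, and work backwards. Could staining have distorted it? Oxidised CellROX Green binds DNA and tolerates formaldehyde and detergent reasonably well, and all groups are processed together, so that is unlikely.

Could dying cells simply look brighter? Condensing nuclei concentrate a DNA-bound dye, which blind scoring wouldn't reveal. But we would need the signal packed into about a third of its volume across much of the islet. That is a stretch this early, especially for the rise at 3 hours, though it matters more at 12 and 24. We can confirm by checking nuclei of normal size.

Could the drug act without nitroreductase? Untreated siblings can't tell us, but a general effect should also brighten neighbouring cells. Treated transgene-negative siblings would settle that attribution.

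So we could reasonably conclude that metronidazole raises oxidative stress in these nitroreductase-expressing β-cells, consistent with ROS generation, after as little as 3 hours of exposure and more strongly after 6. The threefold figure describes probe fluorescence developed during the hour after washout, so it isn't a ROS concentration. It also doesn't identify the species or show that ROS cause the cells' death.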